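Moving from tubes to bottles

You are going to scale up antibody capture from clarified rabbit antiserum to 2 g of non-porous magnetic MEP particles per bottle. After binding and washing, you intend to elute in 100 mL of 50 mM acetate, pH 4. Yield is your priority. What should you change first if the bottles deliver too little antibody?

Look at acetate strength before lowering the pH. At your 20 mg/mL of particles, one elution with 50 mM leaves over four-fifths of the antibody bound. Using 0.5 M at pH 4 releases around three-quarters, though purity drops from above 90% to around 75%.

Not every lab sees the same, so elute two equal samples of loaded particles at 20 mg/mL, one at each strength, and compare purity and antibody-specific recovery. Keep 50 mM if it delivers enough. If it doesn't, elute each bottle twice with 100 mL of 0.5 M acetate, pH 4.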